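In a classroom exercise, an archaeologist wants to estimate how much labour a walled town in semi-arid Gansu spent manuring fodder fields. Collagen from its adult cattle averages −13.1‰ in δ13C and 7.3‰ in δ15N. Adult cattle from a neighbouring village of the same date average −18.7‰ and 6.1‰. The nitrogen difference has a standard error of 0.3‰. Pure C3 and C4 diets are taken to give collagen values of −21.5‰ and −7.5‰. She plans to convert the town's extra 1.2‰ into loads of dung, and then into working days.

**Question 1. What difference should she expect if nobody spread any dung?**

She should not assume zero. Wild C4 herbs in semi-arid northern China tend to lie about 2.3‰ above the C3 herbs beside them, ranging from around 1‰ for a grass to 5‰ for a nitrogen-rich forb. Ideally she would measure this offset, D, within unmanured sites and weight the species by likely intake. Lacking that, she starts with 2.3‰.

The C4 fraction is f = (δ13C + 21.5)/14, giving 0.20 for the village and 0.60 for the town. If the C4 and C3 forages have different nitrogen concentrations, N4 and N3, she replaces each f with fN4/[fN4 + (1 − f)N3]. Taking them as equal, wild grazing predicts 2.3 × (0.60 − 0.20), or about 0.9‰. Trophic enrichment cancels because the animals are comparable.

**Question 2. How much is left to explain, and how certain is it?**

The residual is 1.2 − 0.9 = 0.3‰. Suppose she assigns independent standard uncertainties of 1‰ to D and 0.05 to the dietary difference. The combined uncertainty is √[0.3² + (0.40 × 1)² + (2.3 × 0.05)²], or about 0.5‰, so the residual cannot be distinguished from zero. Varying D from 1‰ to 5‰ moves it from +0.8‰ to −0.8‰. Setting D to zero or −1‰ leaves 1.2‰ or 1.6‰, which shows how heavily the answer depends on D.

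**Question 3. What labour estimate can she defend?**

These data do not yet support one, since she could be turning a natural plant difference into working days. She should report that wild forage suffices, without ruling out crop fodder. Results on the offset differ among laboratories, so she should estimate it from the slope of δ15N against f in contemporary wild herbivores, and also analyse charred crops. Even a clearly positive residual would require her to consider dry or dung-enriched pasture and physiology before counting labour.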